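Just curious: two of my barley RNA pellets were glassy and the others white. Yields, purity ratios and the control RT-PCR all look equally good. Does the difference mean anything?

Almost certainly not. Both glassy and white RNA pellets are normal, and the difference usually comes down to how far they dried or to traces of salt or starch. With yields, purity ratios and RT-PCR equally good, you can treat all the samples alike. Glassy pellets are just easier to lose, so spin with the tube hinges facing outwards and you'll know where to look.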